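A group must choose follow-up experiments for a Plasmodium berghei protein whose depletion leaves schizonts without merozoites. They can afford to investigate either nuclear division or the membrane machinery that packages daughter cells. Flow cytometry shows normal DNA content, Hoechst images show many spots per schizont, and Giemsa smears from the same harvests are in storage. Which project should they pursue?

The choice depends on whether the nuclei finished dividing, so work out what each observation counts.

1. Replication produces genome copies. Flow cytometry measures their total, however they are packaged.
2. Segregation separates those copies into F visible Hoechst foci. It happens within an intact envelope, so F can rise without any new nucleus forming.
3. Nuclear division raises the number of nuclei, N, and its last round accompanies segmentation. In segmented cells, F ≈ N.
4. If only that round fails, each nucleus holds up to two foci, so N can fall to about F/2. Twelve foci could mean twelve nuclei or six.

Spots alone therefore cannot decide between the projects. Estimate N separately by counting nuclear bodies on the Giemsa smears. Bin both counts as 2–5, 6–10 and more than 10, since halving the usual 12–13 moves a cell out of the top bin. Confirm that the stains agree in segmented controls, then compare depleted with control parasites within each stain.

A top bin well filled by Hoechst but nearly empty by Giemsa favors the nuclear division project. Normal counts by both favor packaging. This interpretation is little tested, and Giemsa may merge neighboring nuclei, so image the envelope before committing the budget.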